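Fifteen minutes at 80°C can change which cells in a brain section appear to contain GFP. Without heating, an antibody lights up neurons but barely marks astrocytes that also make this reporter. Chemical fixation probably conceals its binding sites, so that the thinner, dimmer cells drop out of view.

On living immune cells, the receptor Siglec-1 is partly hidden from one antibody by the sugars that it binds. Removing them brightens the staining as though more receptor had been made, although another antibody reports almost no change.

In each case the signal reflects exposure as well as quantity, and seeing some of the target doesn't prove that all of it is visible.

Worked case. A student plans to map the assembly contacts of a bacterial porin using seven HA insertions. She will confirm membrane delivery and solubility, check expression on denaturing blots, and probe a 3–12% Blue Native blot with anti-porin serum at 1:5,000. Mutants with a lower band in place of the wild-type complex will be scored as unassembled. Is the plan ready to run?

Her scoring assumes that one probe sees every state of its target. The lower band offers the same false comfort as the bright neurons. Meanwhile the complete complex, like the sugar-bound receptor, has partners that may cover its epitopes, and an insertion may destroy others. Her map would then contain contacts that don't exist. Masking is only a proposed cause here, since a scarce complex could also escape notice.

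The plan needs additions, because even polyclonal serum can miss a tagged mutant's full-size complex, as can an anti-tag antibody. Heating the extract would risk dismantling what she wants to measure. She should instead probe duplicate blots with serum and anti-HA, titrated under native conditions, and compare several exposures. She should also record at least 100 channel insertions across three or more planar bilayers, with a null control for crude fractions, looking for wild-type conductance. A mutant counts as impaired only when both probes find smaller forms alone and its function agrees.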